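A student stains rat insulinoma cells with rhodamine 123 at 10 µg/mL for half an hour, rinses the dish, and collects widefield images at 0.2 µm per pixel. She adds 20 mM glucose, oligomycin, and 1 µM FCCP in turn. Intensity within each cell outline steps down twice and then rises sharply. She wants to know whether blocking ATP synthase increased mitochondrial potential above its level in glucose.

**1. Why can't the second downward step answer her question?**

Each outline contains light from both cytosol and mitochondria. A decrease means dye has left the cytosol only if quenching keeps mitochondrial emission fixed, and oligomycin can lower that emission. Because mitochondria supply at least ten times more light, losing 5% of it can resemble losing half the cytosolic dye. Replication, normalization, and a good FCCP response cannot distinguish the two.

**2. What should she measure instead?**

She needs nuclear fluorescence, which mirrors cytosolic dye. She should apply a spatial high-pass filter that preserves mitochondria, project each pixel's maximum across time, and draw regions inside nuclei where no mitochondria appear. From the original images, she then calculates (nuclear intensity − background)/(baseline nuclear intensity − background), confirming that FCCP increases it. The filtered images provide a separate mitochondrial trace.

**3. How should she interpret the outcome?**

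A nuclear decline after oligomycin supports further hyperpolarization, though only semiquantitatively. Unchanged nuclei beside dimming mitochondria point to an artifact. Potential might then already be near its ceiling, which would not imply that ATP synthesis was absent.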